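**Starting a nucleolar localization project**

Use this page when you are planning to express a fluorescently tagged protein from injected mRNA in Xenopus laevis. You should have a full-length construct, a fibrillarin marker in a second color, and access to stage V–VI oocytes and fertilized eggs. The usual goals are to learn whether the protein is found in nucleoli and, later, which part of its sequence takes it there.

Choose the system in which your full-length fusion accumulates, and never reject nucleolar residence solely on an oocyte result. Full-grown oocytes can miss true residents. Tagged Dkc1 and Nop10 arrive in the nucleus but fail to build up detectably in nucleoli, although their partners Gar1 and Nhp2 succeed. This knowledge comes from the bench, and the mechanism has not been worked out.

1. **Prepare one mRNA batch for both oocytes and embryos.** A shared batch makes the comparison fair. Add the fibrillarin marker to identify nucleoli. Test the protein itself, since a partner's behavior does not predict it.

2. **Give each oocyte 10 nL at 100 ng/μL.** Wait 24–72 hours for expression, then isolate nuclei in oocyte Ringer's solution (OR2).

3. **Image the nuclei before and after 20 minutes in OR2.** Soaking releases soluble protein that can mask nucleoli. Treat it as background reduction, and do not rely on it to recover Dkc1 or Nop10 signal.

4. **Inject embryos at one or two cells.** Common practice suggests 100–500 pg to begin with. Image after gastrulation for a second view of the same fusion.

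5. **Let enrichment over the nucleoplasm decide.** If you see it in oocytes, use them, as they serve well for many proteins, including nucleophosmin and nucleolin. If you see it only in embryos, use embryos.

6. **If both are negative, blot for intact protein.** A degraded fusion can still fluoresce. Next, try moving or shrinking the tag, in case it interferes.

7. **If you cannot run both systems, choose by protein.** Use embryos for Dkc1, which accumulates in their nucleoli. For Nop10, embryos are the first thing to try, though success is unconfirmed. Begin with oocytes for other proteins.

8. **Map targeting regions last.** A deletion's loss of signal is meaningful only against a positive baseline, so run the series where the full-length fusion accumulates and include that fusion in every experiment.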